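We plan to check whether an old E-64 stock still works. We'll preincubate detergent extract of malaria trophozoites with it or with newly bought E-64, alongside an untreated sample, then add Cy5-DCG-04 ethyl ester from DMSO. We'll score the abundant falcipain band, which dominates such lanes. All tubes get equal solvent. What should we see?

Solvent effects might be the first objection, but you have matched them.

You are, admittedly, using a form intended for cell entry where it may not be unmasked. In extracts the ester can label many bystanders, probably because it lacks the acid's positioning carboxylate. When proteases are scarce, those bands can outnumber and conceal the real ones, which is why the probe is then hydrolysed in NaOH first.

To mislead you, though, the background must rival the signal being scored. Your band dominates the lane, and you aren't counting the others. Stray labelling may well occur without changing your answer.

Go ahead with the ester straight from stock, at 1 µM for an hour, after 30 minutes with 10 µM inhibitor. Expect a strong untreated band that largely vanishes with new E-64. If the old stock removes it equally well, it still works at that dose.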